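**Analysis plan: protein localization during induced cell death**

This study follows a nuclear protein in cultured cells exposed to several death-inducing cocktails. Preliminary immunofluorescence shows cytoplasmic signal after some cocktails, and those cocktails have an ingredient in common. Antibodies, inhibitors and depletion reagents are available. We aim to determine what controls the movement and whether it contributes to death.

**1. Image a comparator alongside the target under every cocktail.** Release can be selective under one treatment and nonspecific under another, so a common ingredient does not establish common regulation. Replication cannot separate these outcomes, and death inhibitors may suppress both. We will match cell type, labeling and timing, including times before rupture.

The comparator will be a paralog of similar size and resting localization. If it shares the regulation under test, we will substitute an unrelated soluble nuclear protein. Histones and lamins are excluded because leaky nuclei can retain them.

**2. Quantify both proteins.** We will calculate C/(C+N), where C and N are background-subtracted integrated cytoplasmic and nuclear intensities. Shifts will be judged against variation among untreated replicates and confirmed by fractionating the endogenous proteins.

**3. Classify each cocktail separately.** Movement of the target alone will be reported as selective relative to the comparator. Movement of both will be reported as not specific to the target. Wherever comparator data are missing, we will describe localization and mark specificity as untested.

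**4. Trace selective release to its cause.** We will apply each ingredient alone, then challenge the candidate pathway with inhibitors and genetics before naming it.

**5. Assess function independently.** We will deplete the target, measure death under each cocktail and attempt rescue with a cytoplasm-restricted mutant. Cocktails causing nonspecific release will be included, because protein that escapes this way can still act.

**6. State the limits.** One comparator gives only narrow evidence of selectivity, and joint movement establishes neither the extent nor the cause of general release. Any claim of nuclear leakage will require a direct test with an inert nuclear reporter.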